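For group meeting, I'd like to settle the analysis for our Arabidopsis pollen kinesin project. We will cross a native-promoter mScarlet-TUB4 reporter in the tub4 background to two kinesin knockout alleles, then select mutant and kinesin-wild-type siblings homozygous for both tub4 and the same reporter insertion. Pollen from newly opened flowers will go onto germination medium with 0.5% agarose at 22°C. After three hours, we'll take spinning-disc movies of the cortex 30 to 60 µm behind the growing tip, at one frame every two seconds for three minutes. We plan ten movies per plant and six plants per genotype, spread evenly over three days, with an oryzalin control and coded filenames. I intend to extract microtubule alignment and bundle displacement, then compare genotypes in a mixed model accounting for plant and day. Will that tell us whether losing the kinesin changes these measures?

We first need the movies to match the scale of the motion. A tube growing at a few micrometres per minute should be well over 100 µm long by three hours, so our region will exist. Its tip will advance perhaps 5 to 10 µm during a movie, modest beside a 30 µm window. Because the wall extends only at the apex, the shank stays put, and slower growth in a mutant should not itself appear as reduced bundle movement.

Bundles sliding at tens to a couple of hundred nanometres per second would move at most about 0.4 µm between frames, generally less than their spacing, so we should be able to follow them. Even 0.3 µm per minute adds up to nearly a micrometre over a movie. Soft agarose could let a tube drift, but its whole outline would visibly move, and about 90 spinning-disc exposures should cause tolerable bleaching.

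Could the reporter mislead us? Tagged tubulin might alter dynamics somewhat, but the siblings share the insertion, its dosage and the tub4 background. Homozygous parents also give genetically uniform pollen at these loci, so we won't be averaging mutant and normal tubes. Two alleles make an unrelated mutation an unlikely explanation, and oryzalin checks that we are measuring microtubules.

Sensitivity is the real limit. Ten movies cut tube-to-tube noise in each plant's mean about threefold, and six plants per genotype should detect a difference of roughly 1.8 standard deviations of those means. If plants vary by 10%, which is a guess, that is an effect of about 18%.

So yes, we should go ahead as planned, with genotype fixed and plant and day accounted for. Agreement between the alleles would support a kinesin-dependent change in this part of the shank, while the confidence intervals will show how large an effect a null result could hide.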